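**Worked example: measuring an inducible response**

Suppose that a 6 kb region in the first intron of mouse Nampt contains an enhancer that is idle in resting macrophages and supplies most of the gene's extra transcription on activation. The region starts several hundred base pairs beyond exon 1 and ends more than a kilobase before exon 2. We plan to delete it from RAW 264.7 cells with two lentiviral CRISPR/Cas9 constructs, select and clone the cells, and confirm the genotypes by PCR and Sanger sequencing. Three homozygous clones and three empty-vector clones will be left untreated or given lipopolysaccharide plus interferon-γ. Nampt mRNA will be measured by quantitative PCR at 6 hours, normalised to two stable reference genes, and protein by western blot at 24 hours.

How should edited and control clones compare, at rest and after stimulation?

Removing 6 kb from an intron raises the question of whether splicing will survive. The donor signal occupies roughly the first ten bases, while the branch point and acceptor usually lie within about 50 bases of the next exon. Your margins are several hundred bases and over a kilobase, leaving an intron far above the roughly 80 bases needed. A new cryptic site is possible but unlikely, and sequencing will reveal repair that extends beyond the intended ends. A general splicing defect would also lower resting expression, so your untreated samples help distinguish it from enhancer loss.

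Timing matters more for the size of the effect. At roughly 2 to 3 kb per minute, a gene of a few tens of kilobases is transcribed in 10 to 20 minutes, and the deletion saves only two or three. Six hours is ample for mRNA to accumulate. Protein responds more slowly because NAMPT is fairly stable and starts from a substantial pool, so its fold change at 24 hours will probably be smaller. Keep the blot in its linear range so that the difference is not compressed further.

Lentiviral exposure and cloning can alter macrophage responsiveness, but the empty-vector clones share those steps. Chance variation is unlikely to mimic the loss of most induction in all three edited clones.

You should therefore see similar Nampt mRNA and protein in both groups at rest, and a much weaker rise in the edited clones after stimulation. As a rough illustration, if controls induce mRNA tenfold and the enhancer supplies 80% of the increase, edited clones would rise about threefold. Protein should follow the same pattern with a smaller gap. Some residual induction is expected from the promoter and other elements, and expression should not fall to knockout levels.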